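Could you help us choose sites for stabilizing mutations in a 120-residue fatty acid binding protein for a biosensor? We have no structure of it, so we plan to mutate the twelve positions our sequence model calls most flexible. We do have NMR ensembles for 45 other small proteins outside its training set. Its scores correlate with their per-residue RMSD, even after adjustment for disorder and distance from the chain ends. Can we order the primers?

First find out whether your shortlist says anything beyond "mutate the loops." Loops tend to vary most even in ordered regions, so a model that merely recognizes them would survive both adjustments.

1. Recalculate RMSD by superposing sliding ten-residue windows and averaging over the windows containing each residue.
2. Predict secondary structure from the 45 sequences, scoring coil 3, strand 2 and helix 1.
3. Within each protein, correlate both this score and your model's with RMSD, using Spearman with averaged ties.
4. Subtract the simple score's correlation from your model's, and apply a Wilcoxon signed-rank test to the differences. Let this comparison decide.
5. Score CABSflex runs from one conformer per protein as a practical upper reference. About 0.7 is excellent, so expect some wrong picks regardless.

If your model wins significantly, use its ranking to prioritize sites. Otherwise, you have no evidence that its top twelve beat other predicted coil positions, so spread your choices across loops, avoiding conserved residues. Either way, measure melting temperatures, because ranking variability does not establish which mutations stabilize.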